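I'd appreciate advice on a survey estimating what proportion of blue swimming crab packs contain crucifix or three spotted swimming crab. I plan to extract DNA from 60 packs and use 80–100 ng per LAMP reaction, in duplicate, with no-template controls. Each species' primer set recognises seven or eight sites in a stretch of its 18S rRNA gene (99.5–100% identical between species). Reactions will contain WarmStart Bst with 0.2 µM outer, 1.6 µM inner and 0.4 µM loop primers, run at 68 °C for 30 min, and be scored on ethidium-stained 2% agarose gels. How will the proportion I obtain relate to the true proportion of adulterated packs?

Your estimate depends on each adulterant's primers failing to amplify blue swimming crab. Recognising seven or eight sites sounds highly selective, but it only helps if those sites differ between species. At 99.5–100% identity, a typical LAMP target of 200–300 bases contains roughly zero or one difference, so nearly all the primers will match all three crabs perfectly.

Could a single mismatch be enough? It sometimes can in an assay deliberately designed and validated with that base at a critical primer end, but ordinary LAMP usually tolerates one. Running at 68 °C is unlikely to rescue this. The 18S gene is multicopy, so 80–100 ng of DNA supplies abundant template, and even a delayed reaction will probably give a ladder within 30 minutes. Duplicates will repeat the error, and no-template controls will stay clean because they contain no crab DNA.

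Choose a more divergent target, such as mitochondrial cytochrome c oxidase subunit I. Before surveying, test each primer set against authenticated DNA from all three species at your working input, and against known mixtures.

With the present design, pure blue swimming crab should also test positive for both adulterants. Your measured proportion will be close to 100% whatever the true proportion is, so it cannot estimate the adulteration rate.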